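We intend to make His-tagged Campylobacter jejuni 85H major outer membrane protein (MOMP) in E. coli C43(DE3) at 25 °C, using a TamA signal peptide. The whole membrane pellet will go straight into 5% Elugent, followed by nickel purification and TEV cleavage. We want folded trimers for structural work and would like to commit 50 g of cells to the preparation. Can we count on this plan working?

Yes, this is an established route for that construct, although no exact yield is guaranteed. The reasoning follows from what an extraction measures.

Let M be the MOMP in total membranes, and let d be the fraction that direct extraction releases. Then:

direct recovery = M × d.

The customary route first dissolves the inner membrane with sarkosyl. If a fraction r of MOMP stays in the pellet, and the next detergent releases a fraction e of that, then:

two-step recovery = M × r × e.

For this recombinant protein, e is close to zero in SB3-14, LDAO and octyl-POE. That does not make d small, because e describes only material that has been through sarkosyl. Indeed, 5% Elugent or 1% SB3-14 extracts much more from untreated membranes. The exact size of that advantage is unsettled, but your decision does not depend on it.

Elugent also supports TEV cleavage and gives folded trimers with native conductance. Extract overnight at 4 °C, clarify at 100,000 × g for one hour, and budget for roughly 10 mg of purified protein from your 50 g.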